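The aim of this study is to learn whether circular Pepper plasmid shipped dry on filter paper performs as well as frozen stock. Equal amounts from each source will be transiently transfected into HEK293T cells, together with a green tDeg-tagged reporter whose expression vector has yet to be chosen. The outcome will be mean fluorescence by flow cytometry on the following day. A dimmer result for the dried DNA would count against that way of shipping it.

Fluorescence in this assay includes a Pepper-independent background whose size depends on the reporter's promoter. In transiently transfected HEK293T cells, EFS gives bright background and only about twofold activation, so even useless Pepper DNA would yield green cells. UbC is nearly dark alone and activates roughly tenfold, leaving far more room to detect a loss. We will therefore express (mNeonGreen)4-tDeg from UbC, with triplicate wells for dried DNA, frozen DNA and no Pepper. We will divide each source's mean fluorescence by the no-Pepper mean and compare the two ratios.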